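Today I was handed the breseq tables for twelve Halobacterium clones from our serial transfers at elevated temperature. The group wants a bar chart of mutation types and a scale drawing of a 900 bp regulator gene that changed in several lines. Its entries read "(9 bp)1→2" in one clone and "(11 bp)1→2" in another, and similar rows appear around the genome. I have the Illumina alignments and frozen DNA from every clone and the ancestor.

Both figures depend on what lies between those two copies. Halobacterium has active insertion sequences, and many leave a duplicated target on either side of themselves. Short reads cannot span an element, and its internal reads map to copies elsewhere, which is probably why breseq can print the duplication alone. If I simply copy the table, I could draw three extra codons where the gene is really split by a kilobase.

This is my order of work.

1. I will flag every short one-to-two-copy call before counting indels. Those around 8–11 bp become provisional element insertions, including the in-frame ones. Changes in homopolymers or existing repeats go aside as likely slippage.
2. I will inspect clipped ends and mates at each site. For an insertion, I expect the two flanks to enter opposite ends of an element. If reads hold both copies side by side, with unique sequence beyond each, the call returns to the small indels.
3. I will amplify the regulator and representatives of every duplication length, with the ancestor alongside. I need unique flanking primers and enough extension for several kilobases. Elements usually add 0.5–2 kb, occasionally over 3 kb, while a tandem copy hardly moves the band.
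4. I will Sanger-sequence both ends for identity, orientation and flanking repeats, since repeat length cannot name the element.
5. I will calculate mutant length as ancestor plus element plus one target. If the element were 1,200 bp, the first allele would be 900 + 1,200 + 9 = 2,109 bp. I would draw it between the repeats and label the gene interrupted.
6. I will merge each duplication with its associated junctions into one event, and shade confirmed and inferred insertions differently.

That shading matters because the rule rests on one strain analysed with breseq 0.27.1, and its error rate is unknown. I should also check whether our version and annotation produce explicit mobile-element calls.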